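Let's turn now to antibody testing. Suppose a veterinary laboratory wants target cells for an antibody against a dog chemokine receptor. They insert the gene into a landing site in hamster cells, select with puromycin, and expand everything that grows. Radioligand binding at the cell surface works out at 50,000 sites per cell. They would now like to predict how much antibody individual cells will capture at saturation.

First, stain chilled live cells and run flow cytometry beside the parental line. Why? Because one landing site plus drug resistance doesn't guarantee even expression. That 50,000 could describe every cell, or half could have nothing while the others average 100,000. Subtract background, scale your intensities to average 50,000, and sample from them, keeping the negatives. No cytometer yet? Keep that mean, and try zero, a quarter and half negative, with coefficients of variation from 35% to 150% among the rest. Those are what-ifs. If your prediction changes, you have to measure.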